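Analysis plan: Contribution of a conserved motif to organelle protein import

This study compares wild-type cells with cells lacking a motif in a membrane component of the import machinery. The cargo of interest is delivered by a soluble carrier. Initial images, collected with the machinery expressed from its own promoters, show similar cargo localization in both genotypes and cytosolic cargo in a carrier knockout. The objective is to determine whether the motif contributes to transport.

Compare the genotypes at reduced as well as native carrier abundance before drawing a conclusion. A reusable carrier present in excess can sustain delivery despite a real defect, and the knockout says nothing about that excess.

We will start near a tenfold reduction and accept a level only if wild type still imports normally and immunoblots show comparable carrier in both genotypes. That starting point has only narrow, largely qualitative support in yeast, so we will calibrate it here.

The outcome will be the organelle-to-cytosol fluorescence ratio, R. At each level we will calculate the gap as R(wild type) − R(mutant). A gap that opens on depletion, while a carrier-independent reporter stays normal, will be reported as a requirement for the motif when carrier is limiting. Loss of both reporters will suggest a general defect.

We will also measure the share of carrier pelleting with organelles at native expression. Mutant enrichment will suggest failed return to the cytosol. Depletion alone will not distinguish recycling from entry, and any claim that carrier lies inside will require protease protection.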